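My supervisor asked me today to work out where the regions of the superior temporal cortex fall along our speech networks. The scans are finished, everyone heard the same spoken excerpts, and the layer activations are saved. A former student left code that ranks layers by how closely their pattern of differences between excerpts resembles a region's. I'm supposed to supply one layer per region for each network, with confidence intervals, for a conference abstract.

Best layers can replicate almost perfectly across listeners yet shift substantially between metrics. This code does representational similarity analysis, which counts every unit, while regression can suppress features the cortex doesn't share. Intervals from the code alone would hide that uncertainty.

So I'll also assign layers by cross-validated ridge regression. Over network-region pairs, I'll compare the correlation between the methods' relative depths with each method's split-half correlation across listeners. Low split-half values mean noise, and high ones alongside poor cross-method agreement mean metric dependence. The abstract gets whatever holds under both, possibly only which regions lie deeper.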